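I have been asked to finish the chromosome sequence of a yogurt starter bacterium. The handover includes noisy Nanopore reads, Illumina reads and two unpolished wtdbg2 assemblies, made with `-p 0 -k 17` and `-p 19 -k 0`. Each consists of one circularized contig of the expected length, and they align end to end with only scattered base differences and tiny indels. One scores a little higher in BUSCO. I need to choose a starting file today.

My first question is whether I would lose anything by dropping the lower scorer. These settings use ordinary and homopolymer-compressed k-mers, respectively. In a fragmented genome, such runs can stop at different places and leave out different genes. I would then compare the identities of their complete BUSCO genes and consider a merge, since the weaker draft might carry sequence across the stronger one's gaps.

But each of these is already a whole chromosome, and they agree along their entire length. There is no break to bridge and no stretch present in just one. The score difference is most likely due to consensus errors, because a single missing base can disrupt a reading frame and make a gene look fragmented. Polishing is the remedy for that.

I will start from the higher scorer, as I normally would, and run Racon with the long reads followed by Pilon with the short ones. Afterwards I will repeat BUSCO and compare Illumina k-mers with the sequence before passing it on for annotation.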